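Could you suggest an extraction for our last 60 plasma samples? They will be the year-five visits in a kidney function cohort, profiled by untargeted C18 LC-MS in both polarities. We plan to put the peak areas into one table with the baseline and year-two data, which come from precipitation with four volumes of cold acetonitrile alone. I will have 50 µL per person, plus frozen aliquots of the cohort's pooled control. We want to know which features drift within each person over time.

Use cold acetonitrile alone, following the cohort's existing protocol.

For a new reversed-phase profiling project, I would have you bring the plasma to 1% formic acid before precipitation, since plain acetonitrile gives weaker and more variable measurements. Your samples, however, have to join acetonitrile-only data. Acid would shift intensities at year five alone, and you would be unable to separate that shift from five years of change in your participants. Matching the earlier preparation matters more than gaining signal.

1. Thaw the samples and pooled control aliquots as the protocol specifies, and set up blanks beside them.
2. Add 200 µL of cold acetonitrile to each 50 µL aliquot and vortex.
3. Copy the earlier chilling time, centrifuge settings and supernatant handling exactly.
4. Keep the same column type, gradient and source settings, and randomize the injection order.
5. Inject the pooled control regularly so that you can follow instrument drift and link the batches.

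Prepare all 60 this way, with no acid pretreatment.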